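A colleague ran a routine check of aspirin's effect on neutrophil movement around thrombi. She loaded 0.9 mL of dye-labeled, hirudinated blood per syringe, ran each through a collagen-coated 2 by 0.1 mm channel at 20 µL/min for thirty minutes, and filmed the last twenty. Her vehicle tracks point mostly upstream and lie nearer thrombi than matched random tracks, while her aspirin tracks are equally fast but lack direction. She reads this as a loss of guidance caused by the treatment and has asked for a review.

Her reading is sound. Aimless tracks can be an artifact when blood is washed out or flow stops before imaging, because untreated neutrophils then slow and lose their bearings too. Here, each run used only 0.6 mL of the 0.9 mL loaded, so whole blood was passing at 100 s⁻¹ throughout filming, and the vehicle cells behaved as healthy cells should. Unchanged speed is compatible with lost guidance. She should proceed with the usual paired comparison by donor, reporting direction and speed separately.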